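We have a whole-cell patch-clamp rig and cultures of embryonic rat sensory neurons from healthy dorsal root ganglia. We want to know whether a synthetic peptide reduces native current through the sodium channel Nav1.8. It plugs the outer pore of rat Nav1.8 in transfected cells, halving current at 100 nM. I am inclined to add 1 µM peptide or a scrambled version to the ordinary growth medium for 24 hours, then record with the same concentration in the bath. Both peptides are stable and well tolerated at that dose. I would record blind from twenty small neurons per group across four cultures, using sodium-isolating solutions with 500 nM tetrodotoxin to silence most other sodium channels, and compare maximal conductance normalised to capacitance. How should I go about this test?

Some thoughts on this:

What happens to these neurons during a day with Nav1.8 plugged? They keep making, inserting and removing channels, so they might compensate by putting more on the surface. Could that hide the block? If 100 nM halves the current by simple one-site binding, 1 µM leaves 100 divided by 1,100, or about 9 percent. The peptide is also in the recording bath, so new channels get blocked too. The cells would need roughly eleven times as many channels to erase the effect, which seems very unlikely, and even a doubling would leave an 82 percent reduction.

Could the block fade before it is measured? The peptide is stable, and keeping its concentration constant prevents washout. Could the cells soak it up? A millilitre at 1 µM contains about 600 trillion molecules, vastly more than the channels in a culture, so binding will not deplete it.

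What else is carrying current in 500 nM tetrodotoxin? Nav1.9 survives, as does much of the Nav1.5 that embryonic sensory neurons can express. If the peptide spares them, they will put a floor under the measured conductance. But would that mislead me? Even if they supplied half the total, I would still expect a fall of about 45 percent. That would blur an estimate of potency, but the question is only whether native current falls.

Then there is drift, both as cultures mature and as pipette solution replaces cytoplasm. Would it favour either group? Both receive the same incubation and solutions, and blinding guards against selective recording. Dividing by capacitance allows for cell growth, while maximal conductance is fairly insensitive to modest shifts in activation voltage. With a standard deviation of half the control mean, twenty cells per group give a standard error near 16 percentage points for the difference, comfortably below the expected effect.

I am fairly confident that this design will reveal a substantial block if the peptide acts on native channels. Go ahead as planned.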